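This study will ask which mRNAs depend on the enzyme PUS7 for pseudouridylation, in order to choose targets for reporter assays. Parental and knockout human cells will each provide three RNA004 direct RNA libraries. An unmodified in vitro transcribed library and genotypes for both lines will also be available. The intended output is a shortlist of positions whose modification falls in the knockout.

Candidates will be defined from Dorado occupancy. Requiring U-to-C mismatch in parental cells could remove true targets before the comparison begins, because some fully modified synthetic sites show very little on RNA004 while remaining detectable by Dorado.

All libraries will share one model and one set of thresholds. We will exclude variants and require 20 or more reference-matching reads per site in each sample. Adjusted occupancy will equal the modified fraction of those reads minus the unmodified library's false-positive rate for the centred 9-mer. Parental sites reaching 20% will be ranked by their decline across knockout replicates. Accuracy at partial occupancy is not established, so independently supported sites will take priority.

As results differ among laboratories, both signals will be compared with the control at several known, highly modified parental sites. If both are low, a synthetic standard will be tested before any target is dismissed. If mismatch is well above background, it will be listed as support. If only Dorado is high, the shortlist will go forward without a mismatch criterion.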